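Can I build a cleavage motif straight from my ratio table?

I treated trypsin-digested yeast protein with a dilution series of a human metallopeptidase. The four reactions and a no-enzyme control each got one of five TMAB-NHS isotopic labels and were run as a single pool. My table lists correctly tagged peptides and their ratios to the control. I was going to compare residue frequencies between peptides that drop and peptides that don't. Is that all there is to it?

Each ratio records what survived two treatments, first the enzyme and then a separately prepared label. Impurities in those labels can iodinate Tyr and His or cyanylate Cys. With f as the fraction diverted:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Thus a hypothetical 25% chemical loss in an enzyme channel alone puts an uncut peptide among your substrates, while loss in the control can hide a real one.

Rerun the search allowing +125.897 and +251.793 Da on Tyr/His and +24.995 Da on Cys. Most importantly, strike every sequence containing any of these residues from both comparison groups and from your products. Correctly tagged entries go too, as they are the ones that lose signal. Your table may shrink by around half.

Build the motif from the remainder, counting as substrates those with dose-dependent losses reaching at least 20%. Mark the three residues as untested, so nobody reads their absence as disfavor.

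It isn't established that all batches do this. Test yours by putting all five labels on identical untreated aliquots, and keep the exclusion unless the channels match and side products are negligible.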